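Measuring the shape of platelets spread on glass is meant to reveal how well they contract. Yet mild inhibition of their motor protein, myosin, can halve pulling force while barely altering shape, probably because little myosin activity is needed to build a normal outline. An undemanding task can conceal a substantial loss.

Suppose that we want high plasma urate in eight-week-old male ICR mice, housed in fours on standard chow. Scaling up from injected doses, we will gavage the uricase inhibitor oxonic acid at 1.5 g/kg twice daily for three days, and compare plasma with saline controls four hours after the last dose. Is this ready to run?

The plan assumes that an outcome will follow the activity behind it. Where capacity exceeds demand, partial inhibition may leave that outcome unmoved. Uricase corresponds to myosin, and low urate to normal shape: the surviving enzyme can probably handle what a chow-fed mouse produces. This regimen can indeed leave urate near saline levels, making an active inhibitor seem useless.

Laboratories get different results, so run a pilot first. Compare saline, inhibitor, the urate precursor inosine, and both together, sampling at one, two, four and eight hours to catch any brief peak. Even with 1.5 g/kg inosine in each inhibitor dose, expect only about 120 µM. A precursor is not always necessary: oral potassium oxonate at 250 mg/kg daily for seven days can raise urate in Kunming mice. If you pilot that schedule, check for the kidney injury that can accompany it.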